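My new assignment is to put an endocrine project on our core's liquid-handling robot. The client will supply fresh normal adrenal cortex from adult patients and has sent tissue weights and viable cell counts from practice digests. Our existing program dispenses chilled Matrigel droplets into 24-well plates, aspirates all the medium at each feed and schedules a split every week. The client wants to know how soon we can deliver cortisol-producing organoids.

I cannot reuse the droplet program. A gel dispensed by a robot is still a dome, and embedded adult adrenocortical cells tend to grow adherently, with most disappearing at passage. They have little proliferative reserve and build organoids by aggregating, so the gel probably keeps them from assembling. I need a program that lets them float.

First, the robot will coat the plates with 1.6% Pluronic F-127 in PBS, wait two hours at room temperature and rinse twice with PBS. Meanwhile, I will digest minced tissue for 30 minutes at 37°C in 1,000 U/mL collagenase I, stop with 10% serum and strain through 70 µm mesh.

The reservoir will hold advanced DMEM/F-12 containing B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Each millilitre also needs 200 ng WNT3A, 500 ng R-spondin1, 50 ng EGF, 50 ng FGF2, 25 ng FGF7 and 100 ng FGF10. I will dispense about 30,000 cells per well in this, with no matrix.

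Feeds come every three days. Full aspiration would send the organoids to waste, so I will add a settling pause, draw slowly from near the surface and inspect what is removed. I should see floating aggregates in the first week. If cells flatten out, I will check the coating.

The weekly split must go too. Each donor's ratio and timing will follow from cells recovered divided by cells seeded. I will promise delivery by passage three, since growth falls away after that, and meet larger orders by seeding more wells. Release will require mostly NR5A1-positive, CYP11B1-positive cells and a cortisol rise with ACTH.

The evidence against Matrigel is qualitative and comes from a single laboratory. If the client wants a gel, I will try it on leftover cells and compare recovery after a passage.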